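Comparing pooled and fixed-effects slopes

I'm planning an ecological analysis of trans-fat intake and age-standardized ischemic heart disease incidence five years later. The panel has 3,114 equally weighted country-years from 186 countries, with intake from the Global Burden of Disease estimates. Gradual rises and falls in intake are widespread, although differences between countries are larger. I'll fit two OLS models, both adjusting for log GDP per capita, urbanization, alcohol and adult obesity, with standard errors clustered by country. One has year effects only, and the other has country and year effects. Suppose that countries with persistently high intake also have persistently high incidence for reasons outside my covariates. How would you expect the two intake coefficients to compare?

Let's write incidence as an intake effect, plus the covariates, a year effect, a persistent country component and noise. With year effects only, that country component stays in the error term. We have supposed that it is positively related to intake, so the intake coefficient picks up an upward bias. Adding country effects removes the component, and we then estimate the slope from how each country's intake changes relative to the common trend.

We can picture the pooled slope as roughly a weighted average of the between-country and within-country slopes. Since most of the intake variation lies between countries, the confounded comparison gets most of the weight.

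Now we should ask whether enough variation survives the country effects. If intake were nearly constant, or moved in parallel everywhere, the second coefficient would be too unstable to compare. But we have about 17 years per country, 186 countries, and widespread movement in both directions. That should identify the slope, though gradual changes carry less information than 3,114 independent observations would.

We should also remember that Global Burden of Disease intakes are modelled and smoothed, so changes within countries may be less reliable than differences between them. Ordinary measurement noise would pull the fixed-effects slope towards zero, widening the gap if the true effect is positive. Shared modelling inputs or parallel trends in smoking and treatment could instead raise it. To reverse the ordering, though, they would have to outweigh the persistent confounding, and nothing given suggests that.

So we expect the year-effects-only coefficient to be larger, meaning more positive, and the coefficient with country and year effects to be smaller, probably with a wider interval relative to its size. It need not reach zero or change sign. The drop would be consistent with removing persistent country confounding, although some could reflect attenuation, and the remaining slope is still open to time-varying confounding.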